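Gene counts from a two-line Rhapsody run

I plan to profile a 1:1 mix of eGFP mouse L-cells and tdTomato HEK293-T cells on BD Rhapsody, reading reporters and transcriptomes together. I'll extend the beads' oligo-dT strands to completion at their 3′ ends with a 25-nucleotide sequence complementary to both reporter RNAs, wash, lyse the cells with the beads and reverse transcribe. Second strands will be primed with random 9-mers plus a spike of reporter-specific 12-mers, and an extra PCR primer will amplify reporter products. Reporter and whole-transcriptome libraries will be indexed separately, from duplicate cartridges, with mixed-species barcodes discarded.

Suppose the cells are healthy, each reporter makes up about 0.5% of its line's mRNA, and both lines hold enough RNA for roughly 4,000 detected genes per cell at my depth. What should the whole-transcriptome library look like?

Let's follow an ordinary mRNA from the lysed cell to the count table. It reaches a bead whose strands now read, from the surface outwards, PCR handle, cell barcode, UMI, oligo-dT and 25 nucleotides of reporter capture sequence. Its poly(A) tail can still pair with the internal dT stretch, so we may well capture it.

Next we ask reverse transcriptase to copy it, which requires a paired 3′ end. Ours is now the tip of the reporter sequence, dangling 25 nucleotides beyond the dT duplex, and the enzyme has no proofreading nuclease to trim it back. The mRNA is held but never copied onto the barcoded strand. Random 9-mers cannot rescue it later, because there is no barcoded first strand to copy. This loss affects the roughly 99.5% of mRNA that isn't reporter.

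Could enough slip through? Unextended strands would prime normally, but keeping 4,000 genes would take a substantial surviving population, and we have extended to completion. Chance pairing of the new 3′ end will copy some endogenous RNA, including ribosomal RNA, but only as a sparse, sequence-biased sample.

Now we follow a reporter RNA. It pairs right at the 3′ end, gets copied and receives a second strand. Since its cDNA carries the usual oligo-dT strand's handle, it amplifies in the whole-transcriptome reaction too, and separate indexing won't keep it out.

So we should expect a low-yield, low-complexity library of reporter sequence, misprimed products and artefacts, with heavy duplication and far fewer than 4,000 genes per cell. Even cell calling and species assignment may struggle, and deeper sequencing won't help. To get both readouts, we should put the capture sequence on the template-switching oligos of beads that carry them, protecting the dT strands during modification, or extend only a small, titrated fraction of the dT strands.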